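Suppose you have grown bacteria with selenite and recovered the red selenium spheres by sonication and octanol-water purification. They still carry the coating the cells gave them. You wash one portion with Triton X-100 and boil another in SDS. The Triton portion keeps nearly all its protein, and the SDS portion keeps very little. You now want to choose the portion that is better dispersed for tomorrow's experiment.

You cannot choose yet, because protein loss does not measure clumping. Treatment with 2% Triton removes less of this lipid-rich cap than boiling 10% SDS, yet it can aggregate the particles more. Which molecules leave probably matters more than how many, although that explanation is unproven. Nor is SDS a safe bet. Diameter may stay put or climb as cap is lost, even for the same strain, and nobody knows why.

So make two separate measurements. Split three independent batches into untreated, Triton and SDS portions, wash each twice in water, and read everything in triplicate.

First, ask what remains. Pellet the particles and assay their lipid, protein and carbohydrate per milligram of dry material, keeping the supernatant separate. The fraction removed is 1 − treated/untreated.

Second, ask whether they have clumped. Measure diameter, polydispersity and zeta potential in water. Then inspect several electron microscope fields, because light scattering gives unreliable diameters for very broad distributions.

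Findings differ among laboratories, so let your own comparison pick the tube.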